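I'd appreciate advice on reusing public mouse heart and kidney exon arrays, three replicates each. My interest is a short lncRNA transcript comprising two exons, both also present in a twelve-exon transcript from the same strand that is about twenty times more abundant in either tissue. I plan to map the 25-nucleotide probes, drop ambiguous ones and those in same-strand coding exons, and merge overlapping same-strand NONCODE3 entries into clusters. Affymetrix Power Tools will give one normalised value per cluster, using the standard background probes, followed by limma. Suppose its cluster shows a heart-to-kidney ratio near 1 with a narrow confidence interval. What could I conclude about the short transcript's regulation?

A ratio near 1 with a narrow interval would ordinarily suggest similar expression in heart and kidney. That reading requires the probes to report mainly on your transcript, however, and every probe in its two exons also detects the long one.

At twenty to one, the short transcript supplies roughly 5% of the signal on those probes. Doubling it in heart would move the ratio to only about 1.05, and losing it entirely would give about 0.95. If the cluster includes the other ten exons, its contribution shrinks further. Three replicates are unlikely to resolve such differences. Removing coding-exon probes cannot help, since any shared probe is either discarded or still measures both RNAs.

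The result would therefore show that the long transcript is similarly expressed, while leaving even a severalfold difference in the short one possible. Your twentyfold estimate, if measured accurately in each tissue, says more than these arrays. To establish the short transcript's regulation, use RT-qPCR across a unique splice junction if it has one, or otherwise a northern blot or full-length long-read sequencing.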